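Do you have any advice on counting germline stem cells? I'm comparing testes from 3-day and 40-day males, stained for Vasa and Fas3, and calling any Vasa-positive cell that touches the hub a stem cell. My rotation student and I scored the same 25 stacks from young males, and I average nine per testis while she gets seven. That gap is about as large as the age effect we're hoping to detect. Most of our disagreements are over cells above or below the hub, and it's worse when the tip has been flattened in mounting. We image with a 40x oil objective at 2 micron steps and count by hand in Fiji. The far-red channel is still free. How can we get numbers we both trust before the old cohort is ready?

I'd use the far-red channel to mark spectrosomes and take finer z steps. Vasa alone makes it hard to separate a stem cell from a gonialblast just behind it, especially along z, where resolution is worst.

1. Add anti-Hts (1B1) or anti-alpha-spectrin (3A9), starting around 1:20 for supernatant. Both are mouse antibodies, like the usual Fas3, but can share its channel because the structures look so different. That leaves far-red for rat anti-E-cadherin (DCAD2) to show hub contacts, provided your Vasa isn't also rat.

2. Support the coverslip with a spacer about one layer of double-sided tape thick. Flattening pushes second-tier cells against the hub.

3. Image at 0.5 micron steps with the pinhole at one Airy unit, using 63x if available. Cover about 15 microns above and below the hub.

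4. Write down one rule, such as a single Vasa-positive cell with direct hub contact across at least three consecutive slices. Count a stem cell still joined to its daughter once, and exclude cells with branched fusomes. Judge cells above or below the hub by contact in Fiji's Orthogonal Views.

5. Mark each nucleus in Cell Counter and save the markers. Review disputed cells together on ten new stacks, then independently score another 20. Aim for a mean difference under half a cell, with most testes agreeing within one.

If a gap persists, have one person score everything and the other check a subset, since a constant offset cancels out of the comparison. Check that it is constant using any spare older males, because hub shape can change with age.

For the experiment, blind the filenames, shuffle the ages together and aim for about 30 testes per age, one per male, across three independent cohorts. Set up vials in time to dissect and stain fresh 3-day males alongside the old ones.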